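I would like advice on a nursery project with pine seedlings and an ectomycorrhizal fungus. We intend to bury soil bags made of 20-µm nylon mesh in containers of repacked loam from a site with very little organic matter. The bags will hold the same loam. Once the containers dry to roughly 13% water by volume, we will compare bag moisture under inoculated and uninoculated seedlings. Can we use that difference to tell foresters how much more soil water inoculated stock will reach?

Not directly, because a planting site has no bags. This mesh can hinder water movement in drying loam even when soil is packed on both sides, probably because the loam shrinks away and leaves a partial air gap. Quartz sand at about 11–12% shows no such hindrance. Drier bags under inoculated pines could simply mean that the fungus restores flow the bags interrupted.

Prepare replicate cores of your loam without fungus, half with bag fabric across the middle and half without. Install tensiometers 1.25 cm above and below the middle, and dry both sets at similar evaporation rates through your planned moisture range. If the fabric increases the potential difference, you have a barrier. Convert the lower tensiometer readings through your retention curve to predict bag moisture, with and without fabric, at each treatment's container moisture. Check that uninoculated bags match the prediction with fabric.

If the fabric changes nothing, skip the correction over that range. Otherwise, give the foresters both comparisons, and do not promise the whole treatment difference as a gain after planting.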